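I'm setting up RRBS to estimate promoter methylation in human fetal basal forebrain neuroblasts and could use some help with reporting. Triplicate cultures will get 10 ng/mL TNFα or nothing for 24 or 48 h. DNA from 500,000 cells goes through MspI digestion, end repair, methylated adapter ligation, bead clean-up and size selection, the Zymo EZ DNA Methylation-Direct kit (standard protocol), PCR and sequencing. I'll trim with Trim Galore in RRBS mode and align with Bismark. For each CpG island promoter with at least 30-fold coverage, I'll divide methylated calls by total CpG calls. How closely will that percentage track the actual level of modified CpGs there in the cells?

Bisulfite converts unmodified cytosine to uracil, which is read as T, while 5-methylcytosine and 5-hydroxymethylcytosine still read as C. The fraction of C calls therefore measures those two modifications together. End repair adds artificial cytosines at MspI ends, but Trim Galore's RRBS mode removes those positions.

Any cytosine that escapes conversion also reads as modified, so it is worth asking how many will. This kit typically converts 99% or more, and short, bead-purified fragments denature readily. At 99% conversion, a truly unmodified promoter reads 1%, and one at 50% reads 50.5%. Creating a false ten-point difference would take a failure rate of at least roughly 10% in one group, far beyond what is expected for samples processed alike. Bismark's non-CpG methylation figure will give you an upper bound on that rate for each library.

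Your percentage should therefore track the actual level closely, generally within a few points for well-covered promoters. Sampling sets most of the uncertainty. With just 30 independent reads at one CpG, the standard error is roughly four points at 5% methylation and nine at 50%, and it shrinks as you pool more fragments across the island. Most island promoters will sit near the low end.

Report the value as percent modified CpG (5mC plus 5hmC) across the covered sites of each promoter, giving the mean and spread of the three cultures for each treatment and time.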